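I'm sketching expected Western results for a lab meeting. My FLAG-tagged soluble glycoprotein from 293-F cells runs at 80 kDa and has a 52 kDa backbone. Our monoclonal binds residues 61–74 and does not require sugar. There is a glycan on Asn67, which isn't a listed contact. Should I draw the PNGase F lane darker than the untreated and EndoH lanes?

No, plan for a weak or empty lane, and draw a dashed band at 52 kDa marked "present, possibly undetected." PNGase F converts Asn67 to aspartate, and that added charge could disrupt neighbouring contacts even though the antibody needs no sugar. EndoH spares the asparagine, so that lane may remain visible, near 80 kDa if the glycans are mostly complex.

Supporting evidence is scant and the mechanism unconfirmed, so check your digests by Coomassie and anti-FLAG. If both reveal protein that your monoclonal misses, digestion has cost you recognition.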